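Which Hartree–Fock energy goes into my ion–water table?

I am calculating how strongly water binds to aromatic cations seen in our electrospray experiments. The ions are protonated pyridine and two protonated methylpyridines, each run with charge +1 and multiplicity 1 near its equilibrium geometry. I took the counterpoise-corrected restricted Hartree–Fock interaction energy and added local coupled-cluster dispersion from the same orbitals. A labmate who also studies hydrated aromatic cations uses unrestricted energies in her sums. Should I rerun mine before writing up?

No, your calculation is set up correctly.

The choice your labmate is making arises in HFLD when a fragment has unpaired electrons, as an aromatic radical cation does. The dispersion step then needs a restricted determinant, while unrestricted Hartree–Fock (UHF) gives a different reference energy. In that situation UHF is the better default for the Hartree–Fock term, unless ⟨S²⟩ reveals strong spin contamination.

Your ions were made by adding a proton, and their multiplicity is 1. They are closed shells, as are water and the complexes. An ordinary UHF run on these species would simply return your restricted solution, so there is no separate open-shell reference to choose.

Carry on with ΔE_int = E_RHF(complex) − E_RHF(ion) − E_RHF(water) + E_disp, where RHF denotes restricted Hartree–Fock and both fragments are computed in the full basis of the complex. Use the same restricted orbitals for dispersion, as you already have. Checking one representative complex against DLPNO-CCSD(T) is still sensible, since HFLD leaves out nondispersive correlation and triples for closed shells too.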